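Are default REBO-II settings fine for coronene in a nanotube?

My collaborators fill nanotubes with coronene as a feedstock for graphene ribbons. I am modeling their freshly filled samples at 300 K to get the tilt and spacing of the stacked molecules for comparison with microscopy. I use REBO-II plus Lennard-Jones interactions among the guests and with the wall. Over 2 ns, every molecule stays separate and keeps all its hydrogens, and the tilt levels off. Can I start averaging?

Yes, go ahead with the parameters you have. Retained hydrogen becomes an obstacle when you are trying to fuse the guests into a ribbon within a nanosecond or so at 3000 K. For that purpose, you would soften the C–H attraction a little, while preserving enough edge hydrogen to prevent curling.

You are describing the filled tube at room temperature, before any conversion. Coronene should remain intact there, so your trajectory is behaving properly. There is no reaction to accelerate, and altering the bonds would only distort the molecules you want to measure.

Discard the initial period during which energy and tilt drift. In each remaining frame, fit a plane to each molecule and take the angle between its normal and the tube axis. Measure neighbor spacing in the same way as your microscopists, since distance along the axis differs from perpendicular separation in a tilted stack. Estimate uncertainties by block averaging, and repeat from a few initial arrangements. If the averages disagree with the images, check the tube diameter, loading and Lennard-Jones parameters first.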